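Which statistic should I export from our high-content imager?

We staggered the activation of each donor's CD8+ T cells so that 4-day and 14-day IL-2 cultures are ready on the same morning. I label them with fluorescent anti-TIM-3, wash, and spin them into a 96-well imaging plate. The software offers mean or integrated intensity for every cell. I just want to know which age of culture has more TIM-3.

**Accepted answer:** Export integrated intensity, since cell size may differ, but change your staining first. Although the imager sees the entire cell, your antibody only reaches its outside. Two-week effectors may keep most of their TIM-3 within, so they can look fainter than young ones despite containing more. You need a surface well and a total well for every donor and age.

Set some cells aside for whole-cell lysates. Stain the rest with anti-CD8 and a fixable dead-cell dye, and make two portions. Keep both on ice for 30 minutes with a saturating amount of anti-TIM-3, then wash. Both next get roughly 15 minutes of 2% paraformaldehyde, a wash, and permeabilization. With F38-2E2, start at five minutes of 0.1% Triton, making sure your epitope and fluorophores hold up. Block in serum. Now comes the essential difference: only the total portion receives a second 30-minute incubation with the same conjugate, while the other sits in buffer. Wash twice, plate, and image at identical, unsaturated exposures.

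For background, prepare wells treated the same way with only anti-TIM-3 omitted. These won't expose antibody sticking to cell interiors, so choose the second stain's concentration using knockdown cells or unstimulated Jurkats.

Take the median across viable CD8+ cells in each well and subtract its matching background. Then work out old/young for each donor twice, once from surface wells and once from total wells. The total ratio answers your question, while the surface ratio describes what a ligand could reach. Lower surface/total in older cells hints at an inward shift, though fixation changes binding too much to quote it as a percentage.

The biology rests on sparse evidence, and you will have to validate this plate version. Blot your lysates to check the total, or to replace it if staining fails. Use confocal sections to confirm the location and qPCR as backup evidence.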